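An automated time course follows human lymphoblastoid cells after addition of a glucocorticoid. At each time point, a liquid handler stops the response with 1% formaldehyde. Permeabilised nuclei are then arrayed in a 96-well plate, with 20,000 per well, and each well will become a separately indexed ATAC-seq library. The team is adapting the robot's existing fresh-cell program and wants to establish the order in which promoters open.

Each well's reads mark Tn5 insertions in promoters, other nuclear DNA and mitochondria. An opening promoter is visible against the nearby background, so the relevant ratio is E = peak aggregate coverage at transcription start sites ÷ coverage 2 kb away.

Automation leaves the chemistry unchanged. Raising tagmentation from 37 °C to 55 °C reduces E in native chromatin but multiplies it by roughly 1.5 after fixation. The inherited program would forfeit that gain. Set the plate's thermocycler to 55 °C for 30 minutes without shaking, then reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours at 1,000 rpm.

Heat also trims enhancer coverage slightly and increases the mitochondrial fraction, f. Because only 1 − f of reads are nuclear, divide each well's nuclear read target by 1 − f to set minimum depth.

The effect has little independent confirmation, so first run spare wells at both settings, comparing E, f and nuclear reads within a common peak set. Then lock the setting across plates, or temperature-driven motif differences could resemble changes over time.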